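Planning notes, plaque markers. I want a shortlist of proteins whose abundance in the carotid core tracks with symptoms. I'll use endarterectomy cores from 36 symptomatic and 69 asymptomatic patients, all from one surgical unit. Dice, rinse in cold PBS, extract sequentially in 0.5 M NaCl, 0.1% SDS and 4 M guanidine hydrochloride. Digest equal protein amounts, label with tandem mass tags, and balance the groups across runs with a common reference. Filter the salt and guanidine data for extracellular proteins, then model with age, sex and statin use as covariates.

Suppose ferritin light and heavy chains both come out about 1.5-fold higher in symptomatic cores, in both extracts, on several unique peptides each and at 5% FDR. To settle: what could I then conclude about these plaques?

My first thought is that symptomatic cores may hold more blood, an error that neither the common reference nor balanced runs would cancel. But serum contains roughly 100 ng/mL ferritin against 70 mg/mL total protein, only a part or two per million. Adding serum would more likely dilute the ferritin in macrophage-rich tissue. Serum ferritin is also mostly light chain, whereas here both chains rise, even in the guanidine extract after rinsing and two earlier extractions. I can set serum carryover aside.

Next I wonder about the denominator, since equal protein loading measures ferritin's share of each extract. Other proteins would have to fall by about a third in both chemically different extracts to create this result. That seems unlikely, and it would show up as many unrelated proteins shifting together.

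I would conclude that ferritin is about 1.5-fold more abundant relative to extracted protein in symptomatic cores, after adjustment for age, sex and statins, and I would shortlist it, treating the two chains as one biological finding. It fits greater iron storage, plausibly by macrophages clearing intraplaque haemorrhage, although iron itself was not measured. Because the plaques were removed after symptoms, the association does not establish that ferritin causes or predicts events.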